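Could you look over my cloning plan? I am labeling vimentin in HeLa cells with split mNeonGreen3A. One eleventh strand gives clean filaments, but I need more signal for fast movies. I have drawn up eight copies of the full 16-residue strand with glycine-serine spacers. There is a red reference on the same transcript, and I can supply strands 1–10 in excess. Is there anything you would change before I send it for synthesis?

Yes, change the repeated unit. Full-length mNeonGreen3A strands add little brightness in tandem, and modeling suggests that their methionines help them stick to each other.

Keep only residues 1–13 in every copy, along with your spacers. Build four candidates, ending each repeat in either one or two aspartates, with or without tyrosine replacing phenylalanine 12. Test them as eight-copy arrays beside your original, because a good single tag can still repeat badly. Choose by median green-to-red ratio, then check highly expressing cells for clumps, since redesigned arrays can still aggregate.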